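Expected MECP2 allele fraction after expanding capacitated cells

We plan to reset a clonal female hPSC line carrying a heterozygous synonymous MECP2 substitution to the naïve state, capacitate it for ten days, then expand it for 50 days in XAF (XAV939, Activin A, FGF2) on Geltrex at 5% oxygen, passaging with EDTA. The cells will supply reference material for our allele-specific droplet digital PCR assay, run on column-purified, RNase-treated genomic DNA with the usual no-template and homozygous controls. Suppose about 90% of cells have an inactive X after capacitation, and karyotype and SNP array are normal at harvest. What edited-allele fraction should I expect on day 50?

Start with what the assay counts. A heterozygous female clone carries one edited and one unedited copy of MECP2 per diploid genome, so the fraction in genomic DNA can move only if those copy numbers change or one copy becomes harder to detect.

X inactivation silences a copy without removing it. Even if all of the 90% inactivated the same X, or inactivation eroded during the 50 days in XAF, each cell would still contribute both alleles. Skewing would matter a great deal for cDNA, but you have RNase-treated DNA and no reverse transcription step. Selection is similarly harmless here. A synonymous change is unlikely to affect growth, and if cells with one particular active X took over the culture, they would still be heterozygous.

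Actual loss of an allele deserves more thought, because naïve resetting and extended culture can destabilise chromosomes. Losing an X, gaining one or acquiring copy-neutral loss of heterozygosity across Xq28 would all shift the ratio. However, your normal karyotype and SNP array at harvest argue against any of these in a substantial share of cells. A minor population could escape notice, but even 5% of cells losing the same X would move the fraction by only about 1.3 percentage points. Nothing you describe favours the spread of a deletion too small for the array.

Could the inactive copy be undercounted? Lysis and column purification strip away its compact chromatin, and although methylation remains, endpoint droplet counting tolerates modest differences in amplification efficiency. The inactive X also replicates late, which slightly underrepresents it in S-phase cells, but that effect is small and would favour one allele only to the extent that inactivation is skewed. Your homozygous controls already show whether the probes separate the alleles properly.

Expect an edited-allele fraction of about 50% on day 50, with replicates typically within a couple of percentage points at adequate DNA input. I am very confident of that, and would prepare the reference material as planned.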